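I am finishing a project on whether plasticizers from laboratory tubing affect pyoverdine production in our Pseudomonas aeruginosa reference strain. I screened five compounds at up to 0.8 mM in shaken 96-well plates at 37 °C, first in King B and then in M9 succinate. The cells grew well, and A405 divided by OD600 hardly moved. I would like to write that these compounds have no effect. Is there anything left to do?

Most people would add replicates or try a third medium. Neither changes the vessel, and wells can limit pyoverdine enough to disguise an inhibitor. A compound that looks inert there may remove anywhere from a quarter to most of the production in a flask. The evidence is limited, so test it directly in your strain.

Put 5 mL of M9 succinate in 50 mL Erlenmeyers and shake at about 180 rpm and 37 °C. That shallow fill matters most. Include all five compounds at 0.8 mM, provided growth stays normal, and repeat the plates simultaneously with identical inocula and solvent. Give both formats solvent controls and at least three biological replicates.

Harvest at matching growth phases. Correct supernatant A405 with compound-only blanks, divide by OD600, and express each treatment as a ratio to its own format's control, with a confidence interval.

If both formats rule out a meaningful change, write "no substantial effect" and state the conditions. If they differ, present both and measure dose responses where the effect appears. Before blaming oxygen, vary the fill in identical flasks and ideally measure dissolved oxygen.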